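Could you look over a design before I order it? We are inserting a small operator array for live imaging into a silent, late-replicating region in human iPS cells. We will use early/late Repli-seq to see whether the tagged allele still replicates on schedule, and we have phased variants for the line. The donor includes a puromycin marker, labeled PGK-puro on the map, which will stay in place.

Sequence that promoter first, and if it is mouse Pgk1, replace it with human PGK. In mouse ES cells, the mouse version can make a late domain replicate earlier, which you would wrongly blame on your array. Human PGK usually leaves timing alone, provided its transcript is short. End the marker with a polyA signal and avoid aiming it into a long gene.

The direct evidence for this preference comes from one mouse locus, so validate it in your human cells:

1. Target one allele, and make a marker-only line at the same position.
2. Calculate log2(early/late) per allele in 50-kb bins, with biological replicates.
3. Take edited minus unedited allele, then subtract the same difference in parental cells. Examine each bin and the domain average.
4. Look for readthrough in both edited lines by allele-resolved nascent RNA sequencing.

If the marker alone shifts timing beyond replicate variation, excise or redesign it. Since you hope to report no change, use multi-fraction Repli-seq, because two fractions can hide small advances in very late DNA.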